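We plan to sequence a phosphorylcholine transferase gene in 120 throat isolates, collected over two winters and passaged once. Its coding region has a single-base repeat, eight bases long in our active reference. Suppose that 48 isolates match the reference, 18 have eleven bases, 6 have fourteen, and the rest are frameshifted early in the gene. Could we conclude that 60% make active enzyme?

No, because your figure takes evidence that something can be built as evidence that it works. An early requirement can be met while a more demanding one fails, so counts of that sort run high. In neurons, a fluorescence signal showing that two fusion proteins are together persists at terminals even after their third partner is cut and release has stopped, probably because the two can still pair.

Your early requirement is the reading frame, and the demanding one is catalysis. The repeat encodes part of the protein, so 24 of your 72 supposedly active isolates would make an altered enzyme.

An in-frame length can be inactive. In one such transferase, going from eight bases to eleven adds a single glycine and abolishes detectable modification, for unknown reasons. Record eleven and fourteen as "in frame, function unresolved", and report a predicted active fraction of 40–60%. To narrow it, assay the modification in several independent isolates of each length, beside active and frameshifted controls. Recheck the tract in those cultures, confirm that the acceptor protein is present, and call a length ON only if the product appears consistently.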